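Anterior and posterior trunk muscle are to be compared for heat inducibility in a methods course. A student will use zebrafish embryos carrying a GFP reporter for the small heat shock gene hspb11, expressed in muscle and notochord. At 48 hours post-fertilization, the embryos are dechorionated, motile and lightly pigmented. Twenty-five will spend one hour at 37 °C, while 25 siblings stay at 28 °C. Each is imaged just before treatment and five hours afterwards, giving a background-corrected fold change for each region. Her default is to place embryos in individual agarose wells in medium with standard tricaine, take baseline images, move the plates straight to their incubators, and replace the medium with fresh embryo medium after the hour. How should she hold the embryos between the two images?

She needs to match each embryo to its own baseline, so individual wells make sense. Using a fold change within each region also largely cancels the difference in thickness between anterior and posterior trunk. Pigment and growth will shift a little over five hours, but the 28 °C siblings track that, and there should be time for GFP to mature.

Now, if the plates go straight to the incubators, the tricaine goes with them. Both groups get it, so at first that looks balanced. But what does it do to the tissue she's measuring? It blocks sodium channels and silences the nerve activity that drives contraction. And hspb11 is a muscle stress gene, whose induction could well depend on contraction and calcium as well as temperature. An awake embryo at 37 °C can move in response to the heat, whereas hers would be paralysed for the entire stimulus.

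Would the controls take care of that? They'd show what tricaine does at 28 °C, but not how it alters the response to heat. Nor can we assume it cancels between regions, since anterior and posterior muscle differ in maturity and in how they bend. The notochord also makes up a different share of each region, so a blunted muscle response could distort the comparison further. I don't know how big the effect would be, but changing the medium afterwards comes too late to prevent it.

Does she gain anything by keeping them under? They only need to be still for the pictures, and separate wells preserve identity provided they can't swim between them.

So I'd have her rinse out the tricaine straight after baseline imaging and see that both groups are moving again before starting the hour. She should hold them singly in separate wells of drug-free embryo medium through treatment and recovery, then anaesthetize briefly for the second image.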